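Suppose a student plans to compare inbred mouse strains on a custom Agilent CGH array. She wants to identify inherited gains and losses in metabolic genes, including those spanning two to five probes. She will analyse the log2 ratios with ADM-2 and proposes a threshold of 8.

What could her setting miss?

It could miss short, real variants. The score rewards length, so long, shallow artifacts may meanwhile pass.

How large is the loss?

On one human design, about half the true calls at 6 disappear at 8, counting unvalidated database matches as true. In mice, she should expect losses and check their extent using independently established short variants.

What should she do?

She should call at 6, filter for strong probe shifts, examine every profile including rejected and uncalled regions, and confirm reportable variants by another method.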